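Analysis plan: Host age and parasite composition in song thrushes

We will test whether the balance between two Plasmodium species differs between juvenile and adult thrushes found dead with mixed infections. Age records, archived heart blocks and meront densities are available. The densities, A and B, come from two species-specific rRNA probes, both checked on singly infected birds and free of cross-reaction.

The natural first analysis compares A/(A + B) between ages. However, probes that pass those checks can still miss meronts, and uneven losses could mimic an age effect. We will therefore recut every block, placing a genus-probe section between the species sections, to obtain density G in matching regions. Where A + B falls below G by more than repeated genus sections vary, we will report 1 − (A + B)/G as unassigned and bound the first species' share between A/G and 1 − B/G. We will claim an age difference only if it holds however the unassigned meronts are allocated.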